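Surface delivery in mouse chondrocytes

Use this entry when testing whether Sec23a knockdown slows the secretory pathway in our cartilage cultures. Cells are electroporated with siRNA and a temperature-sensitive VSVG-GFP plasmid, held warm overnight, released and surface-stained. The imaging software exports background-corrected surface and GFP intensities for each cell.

1. Keep even the brightest healthy cells. Sec23b probably compensates until cargo becomes abundant.
2. Divide both conditions at each replicate's control GFP percentiles, starting with 40 and 80, so that loads are comparable.
3. Divide median knockdown surface/GFP by its control value within each group. Report all three, with the brightest prespecified as primary, because averaging can bury a loss near 30% beneath the majority's 10% or so.
4. Graph transport against GFP and look for a widening gap, since those rough figures may not carry over to chondrocytes.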